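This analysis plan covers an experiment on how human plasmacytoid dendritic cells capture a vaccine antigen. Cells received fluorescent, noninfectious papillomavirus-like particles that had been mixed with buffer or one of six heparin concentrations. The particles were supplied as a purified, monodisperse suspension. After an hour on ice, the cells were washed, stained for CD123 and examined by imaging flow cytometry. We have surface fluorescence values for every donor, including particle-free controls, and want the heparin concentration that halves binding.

We will fit an ordinary inhibition curve. That choice would be doubtful if the particles were held in an intact cell-surface matrix, as HTLV-1 is on infected cells. There, heparin can increase cell contacts and interferon, possibly because it links the matrix to the responding cell while failing to compete with buried virions. These particles, however, are purified and individually suspended. Their heparin-binding surfaces are exposed, so competition is the appropriate expectation.

For each donor, we will select focused images of single CD123-positive cells and take the median particle fluorescence. Relative binding will be (heparin sample − particle-free control) / (buffer sample − particle-free control). We will fit a four-parameter logistic curve against log concentration and read off the concentration at which relative binding equals 0.5. If a curve never crosses that level, we will report that the value lies outside the tested range.

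Donor estimates will be summarized as a geometric mean with a 95% confidence interval. Reduced fluorescence will be read as inhibition of attachment, and no additional cell-pairing experiment is needed.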